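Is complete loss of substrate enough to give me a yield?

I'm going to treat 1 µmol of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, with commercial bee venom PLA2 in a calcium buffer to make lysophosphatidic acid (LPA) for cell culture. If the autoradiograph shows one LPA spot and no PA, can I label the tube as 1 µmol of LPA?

No. Film cannot show monoglyceride, which lacks phosphate. A product running like it can appear with fluorescent, ether-linked PA, though that isn't established for yours.

Calculate the amount by dividing your recovered LPA's radioactivity by the PA's decay-corrected specific activity. Beforehand, incubate unlabelled PA with and without enzyme, separate the extracts by TLC in hexane/diethyl ether/acetic acid (60:40:1) and spray with primuline. A monoglyceride standard, at the lowest amount you'd care about, must be visible above the origin. A matching spot in both lanes means checking substrate and handling, and one in the digest alone means purifying the LPA. With neither, carry on.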